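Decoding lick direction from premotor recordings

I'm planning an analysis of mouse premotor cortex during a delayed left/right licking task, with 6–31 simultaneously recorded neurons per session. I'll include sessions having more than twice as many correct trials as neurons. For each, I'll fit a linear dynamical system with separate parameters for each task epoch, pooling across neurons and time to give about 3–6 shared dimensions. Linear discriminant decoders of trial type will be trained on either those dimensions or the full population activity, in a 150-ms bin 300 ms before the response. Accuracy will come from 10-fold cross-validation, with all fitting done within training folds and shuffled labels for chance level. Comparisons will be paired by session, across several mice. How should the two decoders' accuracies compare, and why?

A 150-ms bin contains few spikes per neuron, so the full-population decoder works with noisy inputs and must estimate up to 31 weights from limited trials. The latent decoder estimates only about 3–6, and its inputs combine evidence across neurons and time. Because preparatory activity is shared and changes slowly, this should remove more noise than signal.

Compression could discard a direction-selective signal confined to a few neurons. That is unlikely to dominate, since lick direction is a prominent shared signal late in the delay.

The other concern is which times get pooled. Whole-trial smoothing would let spikes from the lick itself inform the earlier state, and cross-validation would not detect this. It could enlarge the advantage, although earlier delay activity already provides a legitimate reason for one. Forward filtering that ends at the decoding bin avoids the issue.

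The latent decoder should therefore be modestly more accurate in most sessions, with both above chance and little difference where raw accuracy is already near ceiling. The gain comes from temporal averaging and fewer fitted weights, so it does not imply extra information within that bin. Giving the full-population decoder comparable past activity should narrow the gap.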